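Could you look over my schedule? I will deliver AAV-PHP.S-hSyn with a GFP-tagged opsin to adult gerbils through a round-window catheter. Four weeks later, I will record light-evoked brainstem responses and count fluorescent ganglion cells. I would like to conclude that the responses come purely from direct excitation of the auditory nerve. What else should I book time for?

Book time for counting inner hair cells. This capsid and promoter, with one construct at least, label them in adult gerbils as well as the neurons.

Take about three ears at your working dose, plus one from a gerbil given no vector. Stain sections from every turn for GFP, calretinin and parvalbumin. Record how many inner hair cells remain and how many exceed mean non-neural background by more than two standard deviations. The total matters especially for you, because catheter delivery can destroy roughly two thirds of them. Finding no label in a depleted row says little about specificity, as does finding none where the neurons are also dark.

Your recordings cannot replace this step. Adult optical responses occur without inner hair cells, and thresholds and amplitudes look much alike whether or not labelled ones are present.

If you find label, report both cell types and add a deafened group, giving 3 µL of 100 mg/mL kanamycin through the round window one week before the vector. Put the histology first so that you can still schedule that group.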